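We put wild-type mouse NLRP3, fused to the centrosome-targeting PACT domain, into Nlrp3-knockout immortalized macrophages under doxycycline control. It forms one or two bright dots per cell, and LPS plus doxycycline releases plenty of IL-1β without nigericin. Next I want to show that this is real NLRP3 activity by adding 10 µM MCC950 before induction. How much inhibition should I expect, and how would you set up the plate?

Expect IL-1β to stay near the vehicle level. MCC950 holds the NACHT domain closed, and a scaffold that clusters NLRP3 enough to activate it without a trigger probably loosens that conformation. Neither a wild-type sequence nor dosing before expression ensures inhibition. With MCC950 alone, you could wrongly conclude that your fusion bypasses the NACHT domain, so build the plate around several inhibitors.

1. Confirm the dots and measure IL-1β after priming and induction, with and without nigericin, in the cells you will use.
2. Titrate MCC950 at 0.1–10 µM. Alongside it, run the covalent inhibitors oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM, the reported ATP-site inhibitor CY-09 at 1.5–6 µM, and the deubiquitinase inhibitor G5 at 0.3–1.25 µM.
3. Add the compounds 30 minutes before LPS and doxycycline, and collect supernatants about 11 hours later.
4. Verify your MCC950 on nigericin-stimulated wild-type NLRP3 and on R258W, a sensitive mutant that can follow the same trigger-free schedule.
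5. Run the panel on a trimerized pyrin domain, which recruits ASC without a NACHT domain. Interpret only doses that spare it, since inhibition there reflects effects on priming, viability or downstream steps.
6. Make a Walker A mutant of the fusion to disable ATP binding, and check that it is expressed comparably.
7. Report each response as 100 × treated/vehicle for the same construct.

I would predict a flat MCC950 curve and dose-dependent suppression by the other four compounds. Together with an inactive Walker A mutant, that means the fusion signals through its NACHT domain. If it resists everything and needs no ATP binding, suspect that PACT simply brings pyrin domains together.

This expectation rests on a few engineered fusions in mouse macrophages, and the loosening is inferred from pharmacology, so let these controls decide for your construct.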